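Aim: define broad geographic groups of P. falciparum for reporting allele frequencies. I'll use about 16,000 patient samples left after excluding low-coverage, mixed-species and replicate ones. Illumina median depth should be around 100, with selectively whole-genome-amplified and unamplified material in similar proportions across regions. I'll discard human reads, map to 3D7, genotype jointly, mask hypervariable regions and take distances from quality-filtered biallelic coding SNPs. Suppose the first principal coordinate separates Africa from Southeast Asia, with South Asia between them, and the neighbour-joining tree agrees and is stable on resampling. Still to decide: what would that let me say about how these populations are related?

If this grouping proved wrong, the cause would have to be a systematic error, since resampling would reproduce it and the tree and ordination share the same distances. Selective amplification is the obvious candidate, because it gives uneven coverage and can lose minority alleles in mixed infections.

To create your pattern, though, that bias would have to track geography and rival continental differences across many thousands of SNPs. Your preparation methods are similarly represented across regions, depth is high, and filtered coding SNPs avoid most troublesome sequence. Any residual effect should appear within regions or on a minor axis, which colouring the plot by method would reveal.

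Expanded, closely related lineages in Southeast Asia could also lengthen the first axis. That may exaggerate the spacing, but is very unlikely to create the separation from Africa.

You could therefore say that the parasites are geographically structured, with African and Southeast Asian populations clearly differentiated and South Asian ones genetically intermediate along the main axis. These are sound broad groups for reporting allele frequencies. The intermediate position alone does not establish admixture, ancestry or direction of spread, and the tree summarizes similarity in a recombining organism rather than a literal branching history.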